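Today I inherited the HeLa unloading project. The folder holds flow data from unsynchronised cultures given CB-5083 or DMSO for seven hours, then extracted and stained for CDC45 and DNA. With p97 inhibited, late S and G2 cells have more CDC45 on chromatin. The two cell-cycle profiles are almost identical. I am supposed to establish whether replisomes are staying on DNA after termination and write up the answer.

Seven hours without p97 activity is long enough to stall much more than unloading. If all phases slowed together, I would get these same matching profiles, with CDC45 sitting on unfinished forks. I need to watch a cohort travel.

I'll give 10 µM EdU for 25 minutes first, keep a time-zero dish, then wash and treat. I'll sample at 3.5 hours, seven hours, and whenever my pilot says controls finish S, staining for EdU, DNA and phospho-histone H3.

My main number is (mean DNA signal − G1 peak)/(G2 peak − G1 peak) for undivided labelled cells. DMSO should take it from around 0.5 towards 1. I'll also count labelled cells at 4N and back in G1, score mitoses, and check synthesis with a closing pulse in spare dishes.

If pace and synthesis are normal, I can argue for failed unloading from the G2 signal. If the cohort lags, matching DNA content won't rescue that claim, and I'll look for retention with normal EdU incorporation after UBXN7 depletion.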